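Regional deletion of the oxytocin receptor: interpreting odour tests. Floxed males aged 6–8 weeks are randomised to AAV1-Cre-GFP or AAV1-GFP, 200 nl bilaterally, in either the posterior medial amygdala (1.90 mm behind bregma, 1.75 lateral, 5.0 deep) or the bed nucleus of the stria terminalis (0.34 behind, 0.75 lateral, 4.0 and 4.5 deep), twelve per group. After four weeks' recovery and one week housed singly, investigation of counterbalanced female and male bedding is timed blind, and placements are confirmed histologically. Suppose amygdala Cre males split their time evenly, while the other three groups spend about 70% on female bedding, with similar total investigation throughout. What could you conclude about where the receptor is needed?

Cre deletes the floxed receptor in transduced cells, and a 200 nl injection typically spreads roughly 0.5–1 mm. These targets lie about 2 mm apart, so substantial diffusion between them is unlikely, and histology checks the placements. Moreover, if leakage into the bed nucleus explained the amygdala result, injecting the bed nucleus directly should also have abolished the preference, and it did not.

You can conclude that adult males need oxytocin receptors in the posterior medial amygdala to prefer female bedding, while comparable targeting of the bed nucleus leaves that preference intact. Similar total investigation indicates a loss of preference rather than reduced exploration.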